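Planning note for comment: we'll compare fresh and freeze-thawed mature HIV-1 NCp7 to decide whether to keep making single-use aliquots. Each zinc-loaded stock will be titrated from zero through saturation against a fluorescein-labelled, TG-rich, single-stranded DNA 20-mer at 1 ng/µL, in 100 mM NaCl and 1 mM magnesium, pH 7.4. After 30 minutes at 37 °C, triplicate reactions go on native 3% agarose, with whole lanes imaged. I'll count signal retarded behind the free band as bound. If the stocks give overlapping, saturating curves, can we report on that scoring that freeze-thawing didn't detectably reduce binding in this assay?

I'll start with the amounts. A 20-mer at 1 ng/µL is about 150 nM, and NCp7 covers roughly five to eight nucleotides, so each strand holds about three proteins. Binding to TG-rich DNA is tight at this salt concentration, which means the titration may be close to stoichiometric. A modest affinity change could then be hidden, but losing half the active protein would roughly double the amount needed for saturation. Loss of active protein through oxidation or precipitation is just what matters for aliquoting.

Does bound DNA actually run behind free DNA? NCp7 can compact long nucleic acids, complicating their mobility, but a 20-mer has almost no bulk to lose. Each protein roughly matches the DNA's mass and cancels a substantial part of its twenty or so negative charges, so I expect clear retardation even in agarose. Near saturation, complexes could become neutral, aggregate in the well or even turn slightly positive. Whole-lane imaging captures smears and well material, while serious escape towards the cathode would make the retarded signal fall at high protein, contrary to the plateau being supposed.

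Fluorescein quenching and dissociation during the run could distort an absolute affinity. However, they should affect equivalent complexes equally, and I see no likely way for them to cancel a horizontal shift between stocks. Titrating from zero covers the informative rising region, and triplicates show how small a shift could be seen.

So yes, with good confidence, overlapping, saturating curves on that scoring would support reporting that freeze-thawing did not detectably reduce binding in this assay.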